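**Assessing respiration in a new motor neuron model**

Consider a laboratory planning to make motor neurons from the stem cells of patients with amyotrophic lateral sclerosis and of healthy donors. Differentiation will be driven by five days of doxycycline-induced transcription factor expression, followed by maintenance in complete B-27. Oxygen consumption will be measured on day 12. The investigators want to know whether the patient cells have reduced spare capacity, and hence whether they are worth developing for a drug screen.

A respiratory difference between patient and control neurons can be visible in one maintenance medium and absent in another. Presenilin-mutant Ngn2 neurons have normal spare capacity at day 12 in B-27 Plus, whose antioxidants seem to dampen the stress that distinguishes them. When moved to a reduced-antioxidant recipe on day 5, they show a deficit by day 12 if miR-9/9* and miR-124 are co-induced, or by day 20 with Ngn2 alone.

This behaviour applies to certain presenilin lines compared with non-isogenic controls, and agreement between laboratories is incomplete. Motor neurons with another disease may or may not share it. A single negative assay could nevertheless cost the investigators a useful model, so they should settle the matter in their own cells.

1. Differentiate patient and control lines in parallel, with enough wells for two media and two assay dates.
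2. Remove doxycycline on day 5, and continue half the wells of every line in the usual medium.
3. Transfer the remainder to Neurobasal Plus supplemented with B-27 minus antioxidants (2%), CultureOne (1%), GlutaMAX (1%), BDNF and GDNF (20 ng/mL each), ascorbic acid (200 µM), dibutyryl-cAMP (300 µM) and laminin-511 E8 (0.5 µg/mL). Controls must be transferred too, or a general effect of the medium could pass for disease.
4. Change both media at three-day intervals.
5. Measure respiration on days 12 and 20. The later plate allows for a deficit that develops slowly.
6. Subtract non-mitochondrial oxygen consumption from the maximal and basal rates, and divide the first by the second. Compare patients with controls within each medium and age.
7. Count cells on both dates to see whether controls tolerate the recipe, and repeat any promising result in a new differentiation.

If the recipe reveals or widens a deficit in both differentiations while controls remain healthy, the laboratory should build its screen in that medium. If it does not, the laboratory should retain complete B-27 and judge the lines there.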